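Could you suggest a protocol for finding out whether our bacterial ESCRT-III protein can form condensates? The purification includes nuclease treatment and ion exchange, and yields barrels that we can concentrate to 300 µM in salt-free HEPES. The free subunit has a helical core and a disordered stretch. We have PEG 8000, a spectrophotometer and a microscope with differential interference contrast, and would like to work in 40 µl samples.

Stray nucleic acid is the customary concern, but your purification is designed to remove it. What catches my attention is that you want to learn what a subunit can do, while your tube holds complete assemblies.

Joining an assembly can force a floppy segment to fold against its neighbours. That probably removes it from the many weak interactions on which condensation relies, leaving stiff particles that aggregate when crowded. Here the segment is your disordered stretch and the particles are the barrels, so a direct test is liable to give clumps and a false negative.

Take the barrels apart first, and keep them apart during the assay. Titrate urea, following size by light scattering and structure by circular dichroism, and choose the lowest concentration that dissociates them with the core still folded. Some helicity will go with disassembly. Excess urea weakens condensation, and about 3 M is the place to start.

For that concentration, make 10 µl of 128 µM protein in 4 M urea. Add 30 µl of 2.67 M urea, 133 mM NaCl and 13.3% PEG, with everything in 20 mM HEPES at pH 7.6. Image after fifteen minutes at room temperature, since turbidity cannot distinguish clumps from droplets. Then repeat without urea using an assembly-defective mutant, which should also give spheres if freeing the subunits is what matters.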